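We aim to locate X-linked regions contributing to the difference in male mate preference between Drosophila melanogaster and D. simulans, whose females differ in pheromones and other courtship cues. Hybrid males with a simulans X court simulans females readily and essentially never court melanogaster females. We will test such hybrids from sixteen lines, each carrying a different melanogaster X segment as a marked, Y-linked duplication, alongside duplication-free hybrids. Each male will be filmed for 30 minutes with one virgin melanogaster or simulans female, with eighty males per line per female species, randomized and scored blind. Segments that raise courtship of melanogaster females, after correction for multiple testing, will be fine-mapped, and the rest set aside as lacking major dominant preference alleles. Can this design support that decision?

Eighty males per group is plenty if a segment lifts courtship from about zero to 20%. That is sixteen courters against none, which easily survives sixteen comparisons. A duplication could make males sluggish, but the simulans females would reveal that. And the simulans X is still present, so recessive alleles will be hidden, but you only claim dominant ones.

What does a zero mean, though? These hybrids essentially never court melanogaster females, so we don't know how far below the threshold for courting they sit. Those females carry 7,11-heptacosadiene, which strongly inhibits simulans males, and they differ in other cues too. If either of two cues is enough to stop courtship, a segment could abolish one aversion entirely and change nothing on film.

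Even one saturating cue could do it. Suppose the baseline is one courter in a thousand, and an allele raises the odds twentyfold. That is a major effect, yet you would expect only one or two courters among eighty. Each line carries just one segment, so the others cannot help it over the threshold.

Would the simulans females rescue that case? They might expose a lost attraction, but they lack the inhibitory pheromone, so a male who had become less sensitive to it would court them as usual. A major allele could therefore look like the control with both females. To see it, you need a female that control males court some of the time.

So the design supports fine-mapping the positives, but not setting the rest aside as lacking major alleles. I would run it with one addition, simulans females perfumed with enough 7,11-heptacosadiene to roughly halve courtship by duplication-free hybrids, and pursue segments that relieve that inhibition too. Segments that remain negative should be recorded as insufficient alone, since effects on other cues could still be masked.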